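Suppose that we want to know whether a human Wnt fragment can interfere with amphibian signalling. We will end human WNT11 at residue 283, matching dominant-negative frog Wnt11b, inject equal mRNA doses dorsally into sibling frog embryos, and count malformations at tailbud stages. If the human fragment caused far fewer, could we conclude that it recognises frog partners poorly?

The comparison assumes that two relatives cut at matching positions give equally serviceable fragments. But an alignment only pairs residues. It cannot say how much of each shortened protein will accumulate, and a scarce inhibitor looks like an ineffective one.

Human WNT11 ending at 283 does accumulate poorly, probably through instability. We would therefore risk blaming a species barrier for a badly placed stop codon.

The best endpoint need not transfer between orthologs, even with native sequence and the conserved cysteine retained. Stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. Before concluding anything, compare 271, 283 and a few neighbours at equal doses. Blot for a shared epitope, normalising to a loading control and full-length WNT11. Then score pitx2c, and choose an abundant fragment that increases absent expression, since mainly bilateral expression indicates overactivation.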